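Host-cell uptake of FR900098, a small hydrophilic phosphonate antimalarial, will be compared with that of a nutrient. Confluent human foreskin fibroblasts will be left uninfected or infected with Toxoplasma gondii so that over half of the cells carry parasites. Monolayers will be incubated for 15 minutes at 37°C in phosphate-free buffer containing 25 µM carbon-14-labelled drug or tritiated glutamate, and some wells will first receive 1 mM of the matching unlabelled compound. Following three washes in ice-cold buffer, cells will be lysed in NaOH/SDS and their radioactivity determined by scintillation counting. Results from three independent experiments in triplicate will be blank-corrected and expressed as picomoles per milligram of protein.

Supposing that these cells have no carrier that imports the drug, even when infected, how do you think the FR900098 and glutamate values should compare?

Glutamate uptake should greatly exceed FR900098 uptake in both infected and uninfected monolayers. Fibroblasts have glutamate transporters, so that label should accumulate and fall sharply with 1 mM unlabelled glutamate, a fortyfold excess. FR900098 should stay near background, with little change on infection or addition of unlabelled drug.

The phosphonate is charged at physiological pH and will barely diffuse across the membrane in 15 minutes. The small amount retained through fluid-phase uptake or incomplete washing would not be saturable. Intracellular parasites cannot add much, because the drug must first cross the host membrane.

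Retained label could understate entry if P-glycoprotein rapidly exported the drug, but that would require both a good substrate and abundant pump. P-glycoprotein favours lipophilic, neutral or cationic compounds that partition into the bilayer, quite unlike this small hydrophilic anion, and foreskin fibroblasts express little of it. Low FR900098 counts alongside strong, competable glutamate uptake can therefore reasonably be read as poor entry.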